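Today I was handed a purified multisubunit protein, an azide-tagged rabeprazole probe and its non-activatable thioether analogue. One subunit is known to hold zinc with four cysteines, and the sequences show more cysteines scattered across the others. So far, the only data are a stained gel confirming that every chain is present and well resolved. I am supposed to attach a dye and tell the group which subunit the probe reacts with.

My instinct is to label and then quench, but the product is a disulfide. Any free thiol could release the probe or move it next door, including ligands freed when the modified site loses zinc. I could get a faint target and a convincing false partner, and no late quench would repair that.

So I need N-ethylmaleimide (NEM) in the tube throughout, and only minutes of labelling. NEM will cap free thiols, while the zinc ligands should mostly escape it and still take up probe.

I will thaw the protein on ice and bring it to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, with no reductant or chelator. Then I will add fresh NEM together with the azide probe, at 2 µM final probe, for 10 minutes at room temperature. Copper-free click follows immediately, then a non-reducing gel.

If I click the dye on beforehand, I will instead give 10 µL of protein 10 minutes with 10 µL of 40 mM NEM, add 10 µL of 3 µM probe, and add non-reducing sample buffer after 2.5 minutes.

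Support for the benefit is narrow and qualitative, so I should try 0, 1, 10 and 50 mM NEM and take the lowest giving a crisp, selective band. Zinc protection is imperfect, so I will keep exposure short and make no occupancy claims. By intact mass, the gain from NEM alone divided by 125 Da should roughly match the non-coordinating cysteine count. An easily alkylated site, or a target that is itself a free cysteine, would rule out pretreatment.

My negative controls are the thioether analogue, reduction after labelling, and 2.5 mM EDTA with 1% SDS. Each should abolish the signal. NEM is no negative control, EDTA alone does little, and TPEN suppresses only partly. Finally, I will mutate several ligands separately, in case one is dispensable.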